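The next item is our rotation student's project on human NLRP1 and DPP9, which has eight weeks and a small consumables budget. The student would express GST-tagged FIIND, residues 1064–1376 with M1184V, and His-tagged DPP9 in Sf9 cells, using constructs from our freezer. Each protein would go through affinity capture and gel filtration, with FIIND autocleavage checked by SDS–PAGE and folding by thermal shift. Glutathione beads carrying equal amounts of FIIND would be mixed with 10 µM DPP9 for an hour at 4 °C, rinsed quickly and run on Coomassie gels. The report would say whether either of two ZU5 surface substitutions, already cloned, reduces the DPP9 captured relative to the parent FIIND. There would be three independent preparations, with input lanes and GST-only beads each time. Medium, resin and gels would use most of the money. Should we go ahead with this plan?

We should think first about what actually ends up on the beads. FIIND cuts itself into ZU5 and UPA pieces that stay together noncovalently, so a substitution could block cleavage or let UPA drift away, lowering DPP9 capture without touching a binding contact. That is a real risk, but M1184V favors cleavage, and we already have gel filtration, cleavage gels and thermal shifts for each variant. The bead lanes should also show both fragments, so substantial loss of one during the incubation ought to be visible.

Could DPP9 appear in those lanes for the wrong reason? At 10 µM, some might stick to resin or GST, or linger after a quick rinse, but the GST-only beads would reveal that. At roughly 100 kDa, it should run well clear of both cleaved and uncleaved fusion protein. An insect peptidase might accompany FIIND out of the Sf9 cells, though enough to confuse a Coomassie gel would show in the input.

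We could also lose bound DPP9 into the rinse, but keeping it brief limits that, and the parent gets the same treatment. Conversely, the high DPP9 concentration and the dimeric GST tag could conceal a modest weakening. That limits what an unchanged band means, yet the report only asks whether capture falls under these conditions. Measuring affinities would take protein and weeks that this question doesn't need.

The likeliest practical trouble is DPP9 yield. Still, 10 µM is about 1 mg/mL, so a 50 µL reaction uses only about 50 µg. With the constructs already cloned, three preparations in eight weeks look tight but feasible, even allowing for virus amplification.

We should go ahead as written. The planned controls cover the plausible ways of being misled, and the money is going to the materials that answer the question.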